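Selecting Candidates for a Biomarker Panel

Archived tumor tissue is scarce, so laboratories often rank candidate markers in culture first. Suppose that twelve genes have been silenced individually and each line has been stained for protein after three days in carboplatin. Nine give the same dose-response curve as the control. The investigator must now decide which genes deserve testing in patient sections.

The nine should be retested before being discarded. Three-day curves can hide even tenfold resistance, probably because lethally damaged cells persist and stain. Neither reproducibility nor a shift with another drug establishes that enough time has passed. Run 72-hour and 120-hour exposures in parallel at least three times, adding lower doses and keeping untreated wells growing. Compare IC50(silenced)/IC50(control) at both times, and confirm late shifts with another endpoint before ranking. Because the supporting evidence comes from one cell line, the necessary duration must be checked in each system.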